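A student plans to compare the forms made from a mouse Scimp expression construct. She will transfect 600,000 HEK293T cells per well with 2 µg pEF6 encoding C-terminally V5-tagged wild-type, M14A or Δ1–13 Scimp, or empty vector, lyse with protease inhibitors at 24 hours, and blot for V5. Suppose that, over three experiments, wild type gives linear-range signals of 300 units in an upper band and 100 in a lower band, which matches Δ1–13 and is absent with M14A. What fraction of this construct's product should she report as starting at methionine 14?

Each Scimp molecule carries one C-terminal V5 tag, whichever methionine it starts from. The two forms differ by only 13 residues, so they should transfer and bind antibody very similarly. With both signals in the linear range and in the same lane, their intensities can be compared directly as relative numbers of molecules, without a loading correction.

The mutants identify the lower band. It migrates with Δ1–13, as expected for a protein beginning at residue 14, and disappears when that methionine is replaced. Together, these observations support initiation at methionine 14, most simply by ribosomes scanning past the first AUG. Cleavage of the longer protein would have to occur at almost exactly that position and also depend on that residue, which is a much less likely explanation.

One might wonder whether strong expression in HEK293T cells encourages the downstream start. Leaky scanning depends mainly on the sequence around the first AUG and on the cell's initiation factors, and making more transcript does not ordinarily make each ribosome more likely to skip it. More decisively, she is asking what this construct makes in these cells. Any influence of the vector or host is part of that quantity, and the short protein would still have started at methionine 14. It would matter only if she extended the number to endogenous Scimp in mouse immune cells.

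The denominator is the sum of both forms, so the fraction is 100/(300 + 100) = 0.25. She should calculate this for each experiment and give the mean and spread, describing it as a share of the protein present at harvest.

**About 25% of the V5-tagged Scimp from the wild-type construct starts at methionine 14 in HEK293T cells at 24 hours.**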